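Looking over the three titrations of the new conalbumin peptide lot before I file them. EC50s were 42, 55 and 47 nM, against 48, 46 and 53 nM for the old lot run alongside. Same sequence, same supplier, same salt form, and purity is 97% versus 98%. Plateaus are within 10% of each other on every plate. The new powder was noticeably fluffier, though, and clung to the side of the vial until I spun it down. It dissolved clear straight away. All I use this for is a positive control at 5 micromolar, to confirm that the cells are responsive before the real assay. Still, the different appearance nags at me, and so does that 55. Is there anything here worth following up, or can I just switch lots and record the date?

You can switch lots and record the date. Nothing here needs following up.

The new lot averages 48 nM and the old one 49 nM, with matching plateaus across three side-by-side runs, which is as close as a cell assay can be expected to get. The 55 is ordinary scatter: the old lot itself gave 53, and the new lot came out slightly more potent in the other two comparisons. At 5 micromolar you are also about 100 times above the EC50, so even a real twofold difference would be invisible in your positive control.

Fluffiness reflects how the peptide was freeze-dried, and light powders readily cling to the vial through static. Spinning it down was the right thing to do, and it dissolved clear and performed normally.

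File the titrations with both lot numbers and the changeover date, and aliquot and store the new stock as you did the old.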